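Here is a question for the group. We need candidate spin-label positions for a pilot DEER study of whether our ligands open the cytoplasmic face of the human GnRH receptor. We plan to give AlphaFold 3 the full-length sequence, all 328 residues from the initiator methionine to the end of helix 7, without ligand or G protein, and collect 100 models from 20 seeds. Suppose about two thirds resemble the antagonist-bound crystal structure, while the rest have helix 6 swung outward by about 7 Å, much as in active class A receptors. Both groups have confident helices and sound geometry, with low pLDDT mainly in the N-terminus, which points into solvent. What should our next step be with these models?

We have two sets of well-formed models that differ in the movement we want to measure. One agrees with the antagonist-bound structure, and the other opens helix 6 by about 7 Å in the direction expected for activation. The natural next step is to use both to choose label pairs, since a distance change approaching that size should be measurable by DEER.

If those pairs later proved uninformative despite good samples, the likeliest fault in the models would be that AlphaFold had borrowed a generic active shape from other class A receptors. The human GnRH receptor has unusual activation motifs, so its real movement could be smaller or differently directed. Still, a pilot only needs the direction to be roughly right, and this receptor must make room for a G protein. An error in amplitude seems much more likely than an entirely different way of opening.

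Could something in our input have forced the open state? A floppy terminus modelled into the ligand pocket or cytoplasmic cavity could imitate a binding partner. Here, though, the N-terminus points into solvent, and there is no tag or C-terminal tail to insert. Ending at helix 7 is natural for this receptor, so we have not created a truncation artefact. Confident helices and sound geometry also argue against the open group being simply misfolded.

The two-to-one split should not be read as an equilibrium, because sampling frequency reflects the predictor and does not measure free energy. That does no harm to site selection, and more seeds would be unlikely to change our choices.

I would take representatives of both groups and simulate spin-label rotamers at outward-facing cytoplasmic sites, pairing helix 6 with relatively stationary positions on helices 2 and 4. We should take forward the two or three pairs whose predicted distributions separate best within roughly 25 to 50 Å. The two precautions are to confirm that native cysteines contribute little background labelling and that the labelled mutants retain ligand-dependent function. I am fairly confident these models are good enough to choose sites, while whether our ligands open the receptor remains for DEER to answer.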